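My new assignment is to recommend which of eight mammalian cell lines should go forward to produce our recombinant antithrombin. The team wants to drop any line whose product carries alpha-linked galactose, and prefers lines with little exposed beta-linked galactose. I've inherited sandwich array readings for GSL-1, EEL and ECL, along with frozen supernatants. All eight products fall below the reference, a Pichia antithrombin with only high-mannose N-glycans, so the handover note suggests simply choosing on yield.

Before ranking on yield, I need to know what being below that reference means. These three lectins can bind yeast protein carrying only high-mannose glycans, and GSL-1 and ECL can respond more strongly to it than to real galactosylation. If ours is bright, I could approve exactly the line we meant to drop.

I shouldn't assume it is bright, either. There is little evidence, experience elsewhere is mixed, and the cause isn't settled. I'll compare it with buffer-only spots for each lectin.

What I need most is each product with its own ligand removed. For GSL-1 that takes α-galactosidase plus α-N-acetylgalactosaminidase, and for ECL it takes β1-4-galactosidase. If the ligands are N-linked, PNGase F is another option and would cover EEL. Each digest needs a mock partner and independent proof of removal.

For the rerun, I'll print an antibody against an unmodified peptide epitope and oxidize and block its glycans. Provided the epitope tolerates it, I'll boil samples for ten minutes in 0.5% SDS and dilute into nonionic detergent, so associated glycoproteins don't contribute. I'll confirm equal capture with an antibody probe, including after digestion. A dilution series will show where signal grows with input, which matters because concentration can reorder the lines and saturation can reduce readings.

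Each lectin then gets a cutoff of mean plus three standard deviations from replicate digested wells. Controls far above buffer need explaining first. A positive has to beat the cutoff and fade on digestion.

I could also wrongly reject a mannose-rich product, so all eight get microvirin, with ConA or GNL as broader probes. Binding there makes the galactose lectin readings ambiguous. Endo H sensitivity would implicate high-mannose or hybrid glycans, whereas sugar competition would only implicate the lectin's binding site.

I'll assign galactose from galactosidase sensitivity or mass spectrometry, and then rank the acceptable lines by yield.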